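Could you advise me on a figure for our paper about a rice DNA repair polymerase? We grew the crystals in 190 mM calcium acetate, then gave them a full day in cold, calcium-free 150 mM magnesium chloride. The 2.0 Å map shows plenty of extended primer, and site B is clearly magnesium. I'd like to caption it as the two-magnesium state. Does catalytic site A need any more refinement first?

Your map combines product accumulated all day with metals caught at freezing, and site B can exchange while A stays roughly three-quarters calcium. Neither observation justifies that caption yet.

First rebuild A as 0.7 calcium and 0.3 magnesium. Refine from several starts, independently of B and product, keeping total occupancy at most one and B-factors near those of the coordinating atoms. Then check for an anomalous peak, and for leftover positive density with magnesium alone. Evidence across enzymes is sparse, so accept magnesium if the geometry fits and no excess scattering appears.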